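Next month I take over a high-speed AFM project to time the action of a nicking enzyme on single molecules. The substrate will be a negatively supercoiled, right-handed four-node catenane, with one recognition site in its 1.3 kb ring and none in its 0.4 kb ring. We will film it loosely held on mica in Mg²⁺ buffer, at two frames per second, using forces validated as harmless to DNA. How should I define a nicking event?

Cutting by the tip is what everyone will ask about, but the validated forces answer that.

The harder issue is that I would be detecting a chemical change through a change of shape, in something already confined to a plane. Confinement may have removed the very folds that I expect the reaction to release. Any remaining constraint could then move the molecule in an unexpected direction.

The natural trigger would be a sudden opening. But small supercoiled DNA retains few plectonemic crossings on Mg²⁺-treated mica, so my substrate may start out open. Right-handed linking induces positive writhe, and a nick probably frees the large ring to form a positive loop that negative supercoiling had opposed. A detector waiting for opening could miss real cuts, time random fluctuations instead, and make the enzyme seem slow or inactive.

When this catenane is nicked before deposition, it looks more clustered than the supercoiled form. Whether a molecule cut on the surface can rearrange that way under rapid scanning is unknown to me, so clustering is only a candidate signal. I'll first film gel-verified intact catenanes, and catenanes nicked beforehand with our enzyme, with no enzyme in the chamber. Nicked and supercoiled unlinked plasmids will show how much writhe survives these conditions. In every frame I'll count crossing regions and their branches, keeping the untraceable frames, and measure how long spontaneous clustering lasts. If the standards separate, I will define an event as a sustained switch to the behaviour of the nicked standard, which I expect to be more clustered, and check that such switches depend on enzyme. If they overlap too much, I'll compare shape frequencies at fixed reaction times instead.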